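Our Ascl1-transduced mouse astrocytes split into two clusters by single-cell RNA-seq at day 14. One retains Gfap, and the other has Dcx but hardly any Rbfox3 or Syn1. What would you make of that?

My best guess is partial conversion, with one population remaining astrocytic and the other becoming immature neurons. Dcx with little Rbfox3 or Syn1 is reasonable at day 14, and both transcripts are easily missed in single-cell data, so I wouldn't call it a stall yet.

Your existing data can settle much of this:

- Look for vector reads and Ascl1 targets such as Dll1, Dll3 and Hes6 in the Gfap cluster. Their absence suggests poor delivery or silencing, so improve transduction or sort for the reporter. Their presence suggests resistance, where younger, lower-passage astrocytes should help.
- Score the Dcx cluster for Tubb3, Stmn2, Snap25 and Gad1/2. Gaining these while losing Aqp4 and Aldh1l1 supports conversion, whereas Mki67 and Top2a suggest dividing progenitors.
- Check that the split doesn't simply follow read depth, mitochondrial fraction or batch.

Next time, I'd culture to day 28 with 20 ng/ml BDNF and stain for NeuN, MAP2 and synapsin alongside your reporter at days 14, 21 and 28. Rising expression means they just needed time, and patching will confirm function. If they plateau, try adding Dlx2, or Bcl2 if they are dying.

Include a reporter-only control and stain the starting culture for Dcx, because postnatal preparations can carry subventricular zone progenitors whose offspring look much like converted cells.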